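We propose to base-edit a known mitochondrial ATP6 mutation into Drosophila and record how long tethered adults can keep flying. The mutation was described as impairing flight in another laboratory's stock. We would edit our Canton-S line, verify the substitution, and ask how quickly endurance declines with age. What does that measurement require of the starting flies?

Each flight time comes from a fly carrying the edit plus every other mtDNA variant its mother had. Such variants can be silent alone yet decisive in combination: one CoIII residue determines whether CoI T300I is lethal at 29 °C. It follows that verifying your edit cannot guarantee the published defect, though ATP6 need not have a similar partner. Compare the complete mtDNA coding regions of donor and original mutant. If they differ, seek the original maternal line first. Without a confirmed match, pilot flight endurance and start the ageing series only once the defect appears.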